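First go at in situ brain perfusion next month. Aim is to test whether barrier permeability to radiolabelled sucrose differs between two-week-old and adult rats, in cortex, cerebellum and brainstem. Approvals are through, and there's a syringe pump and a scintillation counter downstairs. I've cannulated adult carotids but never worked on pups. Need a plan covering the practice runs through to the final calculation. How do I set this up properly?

I'd perfuse through the ascending aorta at both ages, because carotid perfusion supplies the cerebellum and brainstem poorly. It's also easier in pups.

1. Prepare filtered bicarbonate saline with glucose, gassed with 95% oxygen and 5% carbon dioxide, at pH 7.4 and 37°C at the tip.

2. Practise with dye on about six animals per age, keeping pups warm. Under deep anaesthesia, cannulate through the left ventricle (blunt, roughly 23G for pups), clamp the descending aorta and open the right atrium.

3. Start near 3 mL/min for pups and 20 for adults, checking your pump's capacity. Adjust to roughly 50 and 90 mmHg respectively, after subtracting cannula resistance.

4. Perfuse carbon-14 sucrose at about 0.5 µCi/mL for 1, 3 or 5 minutes, with six animals per age and time, spread across litters. Check tracer purity, because labelled contaminants inflate uptake.

5. Decapitate, remove meninges and choroid plexuses, then weigh and solubilise each region. Count alongside perfusate samples with quench correction.

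6. Divide dpm/g by perfusate dpm/µL and regress against time. The slope is Kin, approximately the permeability surface area product, and the intercept estimates vascular space. Compare both between ages.

7. Vessel surface may differ by age and region, and vascular space is an uncertain guide because wider vessels hold more per unit surface. Check surface per gram in stained sections from matched animals, then divide Kin by it to estimate permeability.

Expect adult Kin below about 1 µL/min/g. If vascular variation swamps the slope in your pilot, add tritiated inulin to correct each animal individually.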